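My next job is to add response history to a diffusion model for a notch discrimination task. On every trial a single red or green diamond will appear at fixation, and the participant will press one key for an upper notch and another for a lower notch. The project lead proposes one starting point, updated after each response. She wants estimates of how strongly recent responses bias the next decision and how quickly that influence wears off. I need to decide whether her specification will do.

The diamonds and notches remind me of pop-out search, where I would be careful about the spatial rule. When a target moves around a sparse colour display, the previous response seems to help only at the same position, yet older responses help a little elsewhere. There I would inspect several lags, use a starting point for each position, and compare graded transfer with the two extremes.

This diamond is always at fixation, though. There is no second position to receive any priming. Every distance would be zero, all three spatial rules would make identical predictions, and a width parameter could not be estimated. One starting point is the right structure.

That leaves an ordinary history model, which I can set up in five steps.

1. I will keep trials in their original order and code each response as r = +1 for upper or −1 for lower. Trials excluded from the likelihood will still contribute their responses to the history.
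2. I will begin each block with a trace h of zero and update it after each response as h = λh + r, with λ between 0 and 1.
3. I will set the next starting point, as a fraction of boundary separation, to 1/(1 + exp(−(c + αh))). This keeps it between the boundaries. The constant c captures a standing key preference, α captures the strength of the history bias, and λ captures its persistence.
4. I will fit choices and reaction times for each participant, estimating drift, boundary separation and non-decision time as usual, and compare AIC against a model without the trace.
5. I will plot observed and predicted switch-minus-repeat differences over the last eight lags to see whether the decay is adequately described.

The estimates of α and λ answer her two questions directly. I will tell her the specification is sound and code it with a single starting point.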